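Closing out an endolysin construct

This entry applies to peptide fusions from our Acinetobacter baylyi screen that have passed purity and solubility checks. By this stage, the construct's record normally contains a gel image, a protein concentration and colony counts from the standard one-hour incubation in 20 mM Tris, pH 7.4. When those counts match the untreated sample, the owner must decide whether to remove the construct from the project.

1. Retest washed cells in 20 mM Tris and HEPES, each at pH 7.4 and 8.0, measured at 37°C. Even without salt, our standard buffer can hide substantial killing.
2. Pair each condition with a storage-buffer control, since the solution itself may harm cells.
3. Neutralize and plate at 0, 1, 3, 6 and 12 hours, because killing can be slow.
4. Calculate log10(control CFU/treated CFU) wherever controls survive.
5. Retire constructs that are negative throughout. Label those reaching one log in three independent cultures conditionally active, since activity may not transfer elsewhere.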